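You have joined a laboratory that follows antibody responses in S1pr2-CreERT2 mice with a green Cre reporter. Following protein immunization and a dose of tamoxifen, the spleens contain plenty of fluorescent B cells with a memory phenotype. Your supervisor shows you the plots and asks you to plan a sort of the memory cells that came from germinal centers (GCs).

**1. What does green fluorescence tell you about a memory cell's past?**

It tells you that the cell or an ancestor expressed S1pr2 while tamoxifen was active. GC cells do so, but so do activated B cells heading straight into memory. Be prepared for about one green memory cell in two to have skipped the GC.

**2. Why not label later, or tighten the gates?**

The direct route keeps operating as the response matures, so late labeling yields a similar mixture. An IgM⁻ IgD⁻ gate is cleaner, but misses the half or more of GC-derived memory that remains unswitched. Use it only if switched memory is your subject or further breeding is impractical, and narrow your claims accordingly. Antigen bait can worsen purity, because directly formed memory may bind it more often.

**3. How should you obtain the right cells?**

Separate them by how often they have divided.

First, generate S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, Col1a1-tetO-H2B-mCherry mice. Doxycycline shuts off production of the red histone, which daughter cells then share equally. Do not substitute tdTomato for ZsGreen, as it spills into the mCherry channel.

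Six days after immunizing, inject 2 mg doxycycline intraperitoneally, and provide 1 g/L in 5% sucrose water for another six days. Gavage tamoxifen on day 9 and take spleens on days 12–19. For later output, move all these dates together.

Label the suspension with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710, reserving near-infrared for viability and a CD4/CD8/NK1.1/F4/80 dump. Select live, dump-negative single cells that are B220⁺ CD38⁺ GL7⁻ ZsGreen⁺.

For every spleen, draw the mCherry cutoff between follicular cells and CD38⁻ GL7⁺ CD95⁺ GC cells. Collect memory below it, which has divided at least four times. Call it mostly GC-derived, since some cells proliferate heavily elsewhere.

Finally, test the split yourself, because findings are inconsistent between groups. Look for almost all GC cells below the cutoff, hardly any switched memory above it, and greater mutation, CD80, and PD-L2 levels in the collected fraction.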